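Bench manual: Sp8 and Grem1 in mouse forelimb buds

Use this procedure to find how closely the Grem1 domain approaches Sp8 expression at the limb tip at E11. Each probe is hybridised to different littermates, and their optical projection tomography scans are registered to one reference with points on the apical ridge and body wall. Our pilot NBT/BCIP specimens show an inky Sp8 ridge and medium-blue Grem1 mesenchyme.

1. Reserve the inky specimens for broad outlines. Precipitate masks the ridge's autofluorescence and spoils its landmarks.
2. Flag mapped Sp8 beneath the ridge as suspect. Signal from a masked ridge spreads into mesenchyme, so expect false overlap rather than an artificial gap.
3. Prepare replacements with peroxidase-linked antibody and fluorescent tyramide, without glutaraldehyde. This preserves the landmarks with little background and can lessen the spread.
4. Judge the actual boundary in double-labelled sections. Registration remains unreliable where two layers touch, whichever detection you choose.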